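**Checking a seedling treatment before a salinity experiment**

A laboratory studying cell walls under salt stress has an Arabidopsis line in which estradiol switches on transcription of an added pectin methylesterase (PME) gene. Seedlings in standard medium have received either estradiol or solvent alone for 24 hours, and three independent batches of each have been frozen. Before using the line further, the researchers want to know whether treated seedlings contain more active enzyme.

Compare extracts from treated and untreated seedlings on identical, unsupplemented pectin plates.

This design falls short when a treatment acts through the enzyme's surroundings. Salt, for example, appears to stimulate existing PME, and that influence is lost when extraction replaces the wall's ions. Such a question requires salt in the assay gel and a separate check of wall methylesterification. Here, however, the treatment switches on production of the enzyme. Any additional protein travels into the extract, where the ordinary assay can detect it.

1. Grind each batch and extract it in the same cold buffer containing 500 mM KCl to release wall-bound proteins. Centrifuge, keep the supernatant, and measure its protein concentration.

2. Prepare a gel of 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Pour it to an even depth and punch wells of equal size.

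3. Load 5 µg protein per well, placing induced and control samples on the same plate. Equalize the volumes with extraction buffer, because potassium can affect PME.

4. Include boiled extract to reveal staining unrelated to enzyme activity. Add a dilution series of one active extract, since halo area is not simply proportional to activity.

5. Cover the plates and incubate them overnight at 37°C. Stain with ruthenium red, rinse, and photograph them beside a scale.

6. Measure the halo areas and convert them to relative activities using the dilution series. Compare the groups, treating each independent batch as one replicate.

Consistently larger halos after estradiol show that induction raises extractable PME activity, as expected if more active enzyme has been made. The assay sums the isoforms recovered from whole seedlings, so it does not locate the increase in any tissue. It is sufficient for the check these researchers need.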